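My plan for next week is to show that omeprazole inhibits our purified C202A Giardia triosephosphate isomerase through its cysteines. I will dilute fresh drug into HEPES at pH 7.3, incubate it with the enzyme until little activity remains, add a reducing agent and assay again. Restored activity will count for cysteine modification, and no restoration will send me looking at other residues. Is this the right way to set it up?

Change the decision rule, because it would send you away from cysteines that really are modified. When this enzyme is inactivated by omeprazole that has not been acidified, DTT prevents further damage, but the activity stays lost and the thiols stay blocked.

Test reversal while there is still activity to follow. Add 5 mM DTT to portions at about 75%, 50% and 20% residual activity, keeping controls without DTT and without drug. Expect each DTT trace to level off. Only an upward turn would be reversal.

Then address cysteines directly by counting free thiols before and after 15 minutes with 5 mM DTT. Centrifuge away precipitate, desalt to remove drug and reductant, and assay the soluble protein with 1 mM Ellman's reagent in 5% SDS. Compare it with drug-free enzyme taken through the same steps. If activity stays down, reduce both with and without denaturant, since thiols regained only on unfolding would suggest a buried disulfide.

Base your cysteine conclusion on the thiol counts, and report reversibility as a separate result.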